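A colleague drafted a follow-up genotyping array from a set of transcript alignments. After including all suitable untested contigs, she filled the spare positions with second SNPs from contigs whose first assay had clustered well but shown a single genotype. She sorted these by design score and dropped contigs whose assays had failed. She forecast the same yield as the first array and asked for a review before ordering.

This draft would overstate the marker count while discarding the better retries. Good clustering shows that the chemistry worked. A single genotype suggests that the prediction rested on erroneous reads or a rare haplotype, which may also explain the second SNP. Design scores cannot detect that. Failure, by contrast, tends to be confined to the sequence under the oligos.

She should restore the failed contigs, rank them alongside untested ones, and select sites away from the earlier oligos. Monomorphic contigs should occupy only leftover positions or cover essential genes.

Her forecast then becomes Y × (U + F + 2M/3), where Y is the first array's usable markers per assay and U, F and M count new assays on untested, failed and monomorphic contigs. Each position moved from M to F gains about 50% in expected yield.

The two-thirds weight is provisional, and she should recalculate it from the new calls. She should also confirm that the first sample was large and close to the discovery population, since otherwise real SNPs could have looked monomorphic.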